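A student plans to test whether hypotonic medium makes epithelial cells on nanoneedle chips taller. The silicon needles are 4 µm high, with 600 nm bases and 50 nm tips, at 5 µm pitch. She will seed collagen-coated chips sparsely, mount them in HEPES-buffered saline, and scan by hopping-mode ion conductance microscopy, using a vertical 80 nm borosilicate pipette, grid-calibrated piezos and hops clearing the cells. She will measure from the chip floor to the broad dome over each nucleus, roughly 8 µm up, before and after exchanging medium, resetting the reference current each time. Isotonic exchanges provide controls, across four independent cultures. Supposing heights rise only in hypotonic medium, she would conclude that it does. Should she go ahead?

The pipette has to reach the floor between the needles for the height to mean anything. Bases of 600 nm at 5 µm pitch leave gaps of about 4.4 µm. Assuming an ordinary taper, the pipette is roughly a micrometre wide or less at 4 µm above its tip, so it fits comfortably. Needle flanks may look broadened, but sparse seeding leaves open floor, and the nuclear dome is a broad target well above the tips. Hops that clear the cells prevent sideways collisions.

Diluting the medium also lowers its conductivity, which could shift the point at which the pipette stops. Resetting the reference current deals with this, because the approach ends at a fractional drop in current. Lower ionic strength can strengthen charge effects at the glass, collagen and membrane, and a mismatch between pipette filling and bath can cause drift. The resulting errors should be roughly tens of nanometres, whereas even a ten percent rise would be about 800 nm.

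The chip and buffer could have effects of their own. Needles may pin or indent the cells, limiting swelling, but cells on needles are the intended subject. Silicon corrosion or collagen swelling should barely move the floor during a short experiment, and measuring floor and dome together cancels common offsets. HEPES exposure, fluid shear and repeated scanning are shared by the isotonic controls. Cells may also regulate their volume back down during a slow scan, but that would tend to hide a rise and would not explain a positive result.

She should go ahead as planned. If heights rise only after hypotonic exchange across the four cultures, I would be fairly confident that the medium makes these cells taller on these chips, with little risk that the probe or surface produced the effect.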